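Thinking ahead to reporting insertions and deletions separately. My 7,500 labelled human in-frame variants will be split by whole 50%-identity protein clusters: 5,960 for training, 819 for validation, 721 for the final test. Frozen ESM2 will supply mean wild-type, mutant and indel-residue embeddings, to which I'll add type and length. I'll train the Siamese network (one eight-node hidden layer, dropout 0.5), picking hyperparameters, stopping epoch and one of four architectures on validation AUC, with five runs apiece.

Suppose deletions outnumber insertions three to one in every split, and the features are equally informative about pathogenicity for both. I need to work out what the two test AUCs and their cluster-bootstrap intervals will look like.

The test set will hold about 540 deletions and 180 insertions. AUC measures ranking within each group, so group size affects its precision without shifting its expected value. Deletions dominate training, but the shared weights and equally informative features should leave insertions at little disadvantage.

Could the network overfit so few labels and give me flattering numbers? That would require the test variants or their close relatives to influence fitting or selection. Whole clusters are held out, ESM2 is frozen, and every choice is made on validation data. The winning validation AUC may be slightly optimistic, but any overfitting would lower the test scores, which remain fair estimates for new clusters from this source.

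Uncertainty scales roughly with the inverse square root of sample size. For illustration, an AUC of 0.85 with balanced labels gives 95% intervals of roughly ±0.035 for deletions and ±0.06 for insertions. Correlation within clusters or unbalanced labels will widen both, and five training runs add no independent test variants. On those figures, a gap of up to about 0.07 could arise from sampling alone.

I expect two similar AUCs, usually within a few hundredths of each other and with either one on top. Their intervals should overlap, with the insertion interval roughly 1.7 times as wide as the deletion interval.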